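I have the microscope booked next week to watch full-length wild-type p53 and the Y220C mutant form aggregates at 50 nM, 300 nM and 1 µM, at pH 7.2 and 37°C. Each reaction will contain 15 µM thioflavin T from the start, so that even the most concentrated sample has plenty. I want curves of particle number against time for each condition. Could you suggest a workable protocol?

Cut the dye to 1 µM in every reaction, measuring the stock by absorbance after filtration. You need no molar excess, even for 1 µM protein. Thioflavin T can suppress p53 assembly at just 10 µM, so 15 µM risks flattening the curves you want.

Verify the choice first, at your lowest protein concentration that gives measurable aggregates. Run it with 0, 0.5, 1, 5 and 10 µM dye, and top all samples up to a common level when they finish, so that staining cannot mask inhibition. Settle on the smallest dose that works live while reproducing the dye-free reaction's counts, areas and intensities.

For the movies, revisit fixed fields in 30 µL droplets, away from the walls of a sealed, humid, glass-bottomed chamber. Recover dim particles by averaging about fifty 50 ms frames and bandpass filtering. Pilot for up to three days, allowing at least one at 50 nM. Measure soluble protein too, because spots below the solubility limit may be oligomers that need separate analysis.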